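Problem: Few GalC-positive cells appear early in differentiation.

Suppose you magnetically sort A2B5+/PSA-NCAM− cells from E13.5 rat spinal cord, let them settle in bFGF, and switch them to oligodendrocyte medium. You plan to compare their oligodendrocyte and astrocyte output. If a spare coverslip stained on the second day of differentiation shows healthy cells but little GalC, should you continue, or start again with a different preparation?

Keep these cultures and let differentiation run for the full six days. Progenitors take time to become GalC+ oligodendrocytes, so a second-day coverslip is too early to judge the preparation.

The starting population is a real problem when this sort is applied to embryonic rat dorsal telencephalon. Some neurons there carry A2B5, so the sorted fraction is mostly neuronal and needs seven days in bFGF on fibronectin/laminin, with two passages, before use. Your cells come from spinal cord, where the sort itself yields glial progenitors. The ordinary workflow applies.

1. Leave the oligodendrocyte wells in their differentiation medium, containing 1 ng/mL PDGF-AA, 49 nM T3 and 45 nM T4. Count the day of the medium switch as day zero.

2. Run the parallel astrocyte wells in 2% FBS. Give them the same six days, so that the comparison uses equal differentiation times.

3. Feed both sets on your normal schedule, adding medium gently down the side of each well.

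4. On day six, stain the cultures with your usual protocols for GalC, which marks oligodendrocytes, and GFAP, which marks astrocytes. Use a nuclear counterstain to obtain total cell numbers.

5. Image fields chosen in the same way for each condition. Divide the number of marker-positive cells by the number of nuclei, and average the fields within each well.

Record the spare coverslip as an early time point. Return the remaining plates to the incubator for four more days, and report their day-six GalC and GFAP fractions as the output of your spinal cord glial progenitors.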